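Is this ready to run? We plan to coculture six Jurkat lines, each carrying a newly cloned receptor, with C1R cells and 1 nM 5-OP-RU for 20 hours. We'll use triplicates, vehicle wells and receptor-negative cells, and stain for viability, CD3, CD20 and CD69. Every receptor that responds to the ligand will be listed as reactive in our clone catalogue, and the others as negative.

A lone late sample can hide whatever evens out beforehand. In simulated digestion of some lipid formulations, for instance, aqueous drug falls sharply and then partly returns, so the final sample understates the fall. With CD69, weaker receptors can draw level overnight, making lines of quite different sensitivity look alike.

That misleads only when the conclusion rests on how strongly one responder compares with another. Your catalogue records whether each responds at all, and overnight coculture suits that question. A slow receptor that eventually induces CD69 belongs on your list.

Run the plan as written. At 20 hours, gate on live CD20-negative cells, and call a receptor reactive when its line shows ligand-dependent CD69 clearly above the vehicle and receptor-negative controls.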